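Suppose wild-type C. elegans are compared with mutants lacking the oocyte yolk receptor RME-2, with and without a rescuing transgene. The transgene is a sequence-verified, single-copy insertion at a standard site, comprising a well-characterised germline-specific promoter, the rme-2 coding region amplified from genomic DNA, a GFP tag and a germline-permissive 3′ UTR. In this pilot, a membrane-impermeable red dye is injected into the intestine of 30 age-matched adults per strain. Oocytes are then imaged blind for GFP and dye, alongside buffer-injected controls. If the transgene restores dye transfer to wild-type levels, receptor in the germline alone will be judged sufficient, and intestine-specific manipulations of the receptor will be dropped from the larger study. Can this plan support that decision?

If germline receptor is enough, we'd expect green oocytes, little dye in the mutant's oocytes, and wild-type levels in the rescued strain. Could we get that same picture if the intestine also needed the receptor?

Dye might leak from the injection into the body cavity and bypass the gut. That's possible, though injections good enough to test gut export should leave dye visibly filling the intestinal cells. Autofluorescence is covered by the buffer controls, scoring bias by the blinding, and receptor-independent uptake would show up in the mutant. A verified single copy also removes the worry about rearranged, overexpressing arrays.

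That leaves the assumption that the transgene makes receptor only in the germline. The promoter is well characterised, but it isn't the only regulatory DNA here. The coding region came from genomic DNA, so it brings its introns, and worm introns can contain enhancers. If rme-2 normally has a job in the intestine, the sequence driving that expression could have come along with it. Sequencing wouldn't reveal that activity, and a germline-permissive UTR doesn't forbid somatic expression. I don't know that such an enhancer exists, but it becomes more plausible in exactly the case we're trying to exclude. We'd then have restored receptor in both tissues, and since we're imaging only oocytes, everything would look the same.

Could we just look at the gut too? Clear GFP there would be informative, but a little functional receptor could hide among the autofluorescent granules. Removing it is the stronger test, and the tag gives us a handle.

So I wouldn't drop the intestinal work on this pilot alone. I'd add a rescued group carrying an intestine-specific GFP degrader, confirming that it clears a GFP-tagged membrane protein in the gut. If dye transfer stays at wild-type levels in that group, drop the intestinal manipulations.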